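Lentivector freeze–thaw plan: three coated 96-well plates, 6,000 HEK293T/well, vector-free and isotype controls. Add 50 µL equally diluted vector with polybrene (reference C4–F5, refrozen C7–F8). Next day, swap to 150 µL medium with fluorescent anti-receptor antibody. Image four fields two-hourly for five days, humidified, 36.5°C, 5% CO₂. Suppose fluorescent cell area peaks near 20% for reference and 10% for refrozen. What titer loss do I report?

Reference and refrozen vector occupy fixed blocks, so any position effect would follow the treatment on all three plates. Could it produce a twofold gap? Evaporation and temperature differences mainly affect the perimeter, and both blocks are at least two wells in from every edge. They share rows C–F and are separated by only one column. With 150 µL per well in a humidified incubator, volume loss there should be small and nearly equal over five days. The readout is also a fraction of cell area, which largely absorbs modest differences in growth, and ordinary dispensing errors are roughly a few percent. Position cannot plausibly turn 20% into 10%, so the layout stands.

For the calculation, take fluorescent area fraction, above the background set by the vector-free and isotype wells, as the fraction of cells transduced. Both values lie in the nearly linear range, where few cells receive more than one transducing unit. The Poisson correction gives −ln(0.80) = 0.223 units per cell for reference and −ln(0.90) = 0.105 for refrozen. Cell number, inoculum volume and dilution are the same and cancel, leaving a titer ratio of 0.47, or a 53% loss.

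Work out that ratio for each plate from its eight wells per sample, and give the mean and spread across the three plates. Report that refreezing cost about half the functional titer, a roughly twofold or 0.3 log₁₀ drop.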